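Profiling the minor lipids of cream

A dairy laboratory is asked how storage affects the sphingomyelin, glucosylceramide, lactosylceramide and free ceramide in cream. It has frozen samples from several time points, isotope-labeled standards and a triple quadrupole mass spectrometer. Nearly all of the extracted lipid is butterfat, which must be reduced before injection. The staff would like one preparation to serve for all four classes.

The detail that catches a lipid chemist's eye is free ceramide, the only target without a sugar or phosphocholine head group. In a conventional hexane wash against 95% methanol, sphingomyelin and hexosylceramides stay in the methanol, whereas ceramide behaves like cholesterol. That much water costs over half of the ceramide signal obtainable with dry methanol, for short and long chains alike. At 2% water the penalty is nearer a quarter, and most fat still leaves.

Spike the cream with class-matched standards, including deuterated ceramide, then extract it and dry a small portion. Add 2 mL of hexane and 1 mL of methanol containing precisely 2% water. After three 30-second vortex mixes and a five-minute spin, evaporate the lower phase under nitrogen at 30°C and reconstitute it.

Cream is much fattier than the tissue behind this guidance, and lactosylceramide needs its own confirmation. Assay both phases from triplicate pools at 0%, 2% and 5% water, and select the lowest level giving acceptable fat removal. Standards correct the concentrations but cannot restore lost sensitivity.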